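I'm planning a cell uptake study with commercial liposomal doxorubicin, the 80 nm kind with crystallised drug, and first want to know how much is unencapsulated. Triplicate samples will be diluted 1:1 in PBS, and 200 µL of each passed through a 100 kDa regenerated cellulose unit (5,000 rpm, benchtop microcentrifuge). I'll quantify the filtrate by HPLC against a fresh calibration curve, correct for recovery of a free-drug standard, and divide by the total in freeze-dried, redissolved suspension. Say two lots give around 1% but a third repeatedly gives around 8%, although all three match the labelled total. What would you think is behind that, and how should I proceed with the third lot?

I'm asking myself how I could wrongly condemn this lot with a good calibration curve, good recovery and a correct total. None of those checks shows whether drug in the filtrate was already free in the vial.

Could the separation release it, or let liposomes through? A 100 kDa membrane has pores of roughly 10 nm or less, far below 80 nm, and 5,000 rpm is only around 2,000 g. Crystallised doxorubicin inside a rigid bilayer should barely leak during a twofold isotonic dilution and a short spin. I would need an extra 7% of the payload to escape, repeatedly, from just one lot. A faulty filter wouldn't follow the lot, and the two results at 1% show that the procedure itself releases very little. If only the third lot leaked under such mild handling, that would still be a defect.

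I also wonder about adsorption, since a membrane can take a larger share from a dilute sample than from the recovery standard. Assuming a 2 mg/mL stock, I'm comparing roughly 10 with 80 µg/mL in the filtrate. Adsorption could make the good lots look slightly better, but hiding that gap would require losing most of their free drug, which is unlikely on regenerated cellulose with reasonable recovery. It also wouldn't add drug to the third filtrate.

So I think the third lot really contains about 8% unencapsulated doxorubicin, probably from leakage after freezing or warming, ageing, or poorer loading. The total still matches because the escaped drug remains in the vial. I'd keep it out of the uptake study, since free doxorubicin enters cells much faster than liposomal drug and could dominate the signal. I'd use the other two lots, check the third's expiry and storage history, and send the supplier the data with a request for replacement.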